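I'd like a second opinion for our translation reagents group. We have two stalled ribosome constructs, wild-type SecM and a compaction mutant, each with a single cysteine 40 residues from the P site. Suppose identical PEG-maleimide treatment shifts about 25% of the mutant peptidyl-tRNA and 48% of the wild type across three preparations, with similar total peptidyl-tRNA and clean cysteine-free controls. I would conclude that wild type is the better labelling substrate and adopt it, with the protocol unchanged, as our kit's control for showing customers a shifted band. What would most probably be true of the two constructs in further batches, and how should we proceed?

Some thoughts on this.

A cysteine 40 residues from the P site lies around the mouth of the exit tunnel, where small changes in chain conformation can alter access for PEG-maleimide. Partial labelling and a twofold difference are therefore plausible. Wild-type SecM compacts on stalling, so I might have expected it to label less than a more extended mutant. However, I am not told which way this mutation changes compaction, and accessibility also depends on local contacts. That expectation is too weak to set against a direct measurement.

Could the difference be an artefact? A mutant that stalls poorly might release its chain, but total peptidyl-tRNA is similar and the shift is measured within that species. Labelling at other groups, or an unrelated band, is made unlikely by the clean cysteine-free controls. Hydrolysed maleimide or oxidised cysteine could spoil one preparation, but neither readily explains a difference seen across three identically treated ones.

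Next I wonder whether picking the winner exaggerates its performance. With only two candidates and a gap of 23 percentage points, that effect should be small. The reaction may not have reached its endpoint, so different times or reagent concentrations could change the percentages, but the protocol is staying the same.

The kit only needs a visible, cysteine-dependent shift. Roughly half conversion serves that purpose well, since customers will see shifted and unshifted bands together, and its usefulness does not depend on knowing the structural explanation.

I think it very likely that further batches will behave much like these, with wild type shifting about half and the mutant about a quarter. Go ahead and adopt wild type with the protocol unchanged.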